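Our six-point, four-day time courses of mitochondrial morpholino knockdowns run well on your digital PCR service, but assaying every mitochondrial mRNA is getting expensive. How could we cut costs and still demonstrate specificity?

Run the full panel only at the time of strongest knockdown within the first 48 hours, in targeted and control morpholino samples, since untargeted transcripts can dip later. At the other five points, measure just the target, one untargeted mitochondrial mRNA and a nuclear reference. That cuts assays by about 60 percent.

- Multiplex those three in one well if channels allow, after checking that one dilution suits them all.
- Add any transcript partner, such as ATP8 with ATP6, or likely off-target match when interpreting specificity, since these may change too.
- Move the full panel to ordinary qPCR if you only need to exclude roughly twofold changes.

Keep your biological replicates and no-RT controls, and bank cDNA from every point. If the untargeted transcript drifts by day four, you can then run the full panel there without repeating the experiment.

Blocking translation can lower COX1 mRNA, but responses vary between transcripts and systems, so confirm each morpholino's selectivity once by labelling newly made proteins.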